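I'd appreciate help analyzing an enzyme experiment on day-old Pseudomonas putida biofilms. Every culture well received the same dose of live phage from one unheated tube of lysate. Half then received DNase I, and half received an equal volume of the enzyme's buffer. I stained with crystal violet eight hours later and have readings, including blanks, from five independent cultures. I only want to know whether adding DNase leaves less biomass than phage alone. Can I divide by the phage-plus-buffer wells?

Yes, those wells are the right reference for your question.

The baseline becomes a concern in phage assays when heat-inactivated stock stands in for no treatment. That material can build up biofilm, making live phage appear less stimulating or better at clearing than it is. Reports are inconsistent between labs, so if you ever include it, check it as its own treatment and divide by wells given the same volume of plain medium.

Both of your groups received identical, unheated lysate. They differ only in the enzyme, so you can proceed with the data you have.

Subtract the blanks and average the technical replicates for each culture. Calling the DNase mean D and the buffer mean B, calculate the additional reduction as 100 × (1 − D/B). Plot all five values. For a confidence interval, calculate a t interval on the five values of log(D/B) and transform it back.

Describe the result as the effect of adding DNase to phage-treated biofilms over eight hours. That claim needs no further control group.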